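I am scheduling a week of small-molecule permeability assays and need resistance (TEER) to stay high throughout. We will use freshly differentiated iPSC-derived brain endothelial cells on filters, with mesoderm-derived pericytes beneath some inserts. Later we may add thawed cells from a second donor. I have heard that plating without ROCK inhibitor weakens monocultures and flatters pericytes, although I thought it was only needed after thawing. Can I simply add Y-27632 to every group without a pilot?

Yes. Cells that have never been frozen benefit from it. Leaving it out costs fresh monocultures about half their peak TEER, and resistance falls within days, which would undermine your later assays. The layers still look confluent and stain normally for junctions. Pericytes in the lower chamber recover the peak, whereas treated monolayers hold high resistance for a week and gain nothing detectable from them. The likeliest reading is that pericytes make up for a stressful replating.

Coat the filters with collagen IV and fibronectin, and include 10 µM Y-27632 in all the seeding medium. Remove it at 24 hours. At that change, place the co-culture inserts over one pericyte for every five endothelial cells, and use endothelial medium in all wells. Take a TEER reading each day, and compare co-cultures with treated monocultures.

The benefit may be a different size in your second donor's thawed cells, but the additive is cheap enough to use there as insurance. Write it into the protocol for all groups now.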